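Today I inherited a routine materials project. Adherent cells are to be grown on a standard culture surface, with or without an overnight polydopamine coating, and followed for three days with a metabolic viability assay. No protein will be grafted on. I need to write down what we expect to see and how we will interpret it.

I should not equate better sticking with better growth. Where cells already thrive, contact with substantial polydopamine can aid attachment yet slow division, even though the free material is harmless. I expect signal above control for about 12 hours, then below it over 24–72 hours. I will read early and daily, dividing by the same-time control, and also divide blank-corrected signal by DNA-derived cell number. An unchanged per-cell value would show that the deficit is simply fewer cells. Since findings elsewhere are mixed, I will run a pilot before relying on this.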